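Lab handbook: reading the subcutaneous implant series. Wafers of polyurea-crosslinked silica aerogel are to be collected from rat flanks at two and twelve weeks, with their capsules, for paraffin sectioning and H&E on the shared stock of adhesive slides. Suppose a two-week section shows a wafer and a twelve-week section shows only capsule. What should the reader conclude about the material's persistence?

1. Withhold any finding of degradation. This aerogel readily leaves silane, Superfrost and poly-L-lysine slides early in staining because it adheres poorly.
2. Recut at 5 µm onto egg albumin-coated glass, which holds it through coverslipping.
3. Using a block with visible wafer, dry and stain alternating sections on stock and albumin slides together, so handling is equal.
4. Inspect before dewaxing and after coverslipping, to separate cutting or transfer losses from staining losses.
5. Score the recuts that retain their wafer. Where recutting is impossible, enter "not assessable," since a gap alone proves nothing.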